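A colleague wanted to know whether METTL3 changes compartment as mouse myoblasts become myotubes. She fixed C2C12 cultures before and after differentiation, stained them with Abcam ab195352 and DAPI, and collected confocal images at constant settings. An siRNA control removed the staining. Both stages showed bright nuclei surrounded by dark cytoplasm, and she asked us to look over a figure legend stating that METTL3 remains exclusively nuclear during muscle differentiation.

The legend goes beyond what these images can show. In immunofluorescence, ab195352 gives little or no cytoplasmic signal even when METTL3 is there, so her pictures could look this way whether the claim is true or false. The siRNA control establishes specificity but says nothing about protein that never stained. A good western blot would not settle it either, because the same antibody detects both pools after denaturation.

She should repeat the experiment as follows.

1. Replace the primary antibody with Proteintech 15073-1-AP, which stains nuclei comparably and also detects the cytoplasmic pool. This change matters most.
2. Test a dilution series on control and METTL3-depleted cultures. Keep the dilution that best distinguishes them in both nucleus and cytoplasm, since a diffuse glow across a myotube could be background.
3. Include cells with cytoplasmic METTL3. A 24-hour exposure to 5 mM aspirin plus 3 mM nicotinamide can produce them in breast cancer lines, but she cannot assume that muscle cells respond alike.
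4. Fractionate sister dishes for each stage and control. Blot whole-cell, nuclear and cytoplasmic lysates for METTL3, using lamin B1 and tubulin to assess purity.
5. If feasible, put tagged METTL3 into depleted cells and confirm that anti-tag and anti-METTL3 staining shift together under her fixation conditions.
6. After the positive control stains properly, calculate (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background) per cell, and show both compartment intensities as well.

The blots and images should point the same way, though their ratios may differ. That check is especially useful here, because the antibody difference rests on one laboratory's work and needs validation in her mouse cells with her lot.

If she cannot buy another antibody, she can answer the question by blotting fractions with ab195352. For now, the legend should say only that nuclear METTL3 is present at both stages.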